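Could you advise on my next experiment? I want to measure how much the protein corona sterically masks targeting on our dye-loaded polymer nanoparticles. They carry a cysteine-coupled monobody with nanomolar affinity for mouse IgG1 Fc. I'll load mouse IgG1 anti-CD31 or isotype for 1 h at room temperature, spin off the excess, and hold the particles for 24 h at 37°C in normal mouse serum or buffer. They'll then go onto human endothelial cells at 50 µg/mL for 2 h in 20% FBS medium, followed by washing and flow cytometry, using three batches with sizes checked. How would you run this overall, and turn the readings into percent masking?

Your serum contains the very ligand that the monobody binds, so compare the amounts first. Mouse serum has roughly 1 mg/mL IgG1, about 7 µM. Particles at 1 mg/mL might carry roughly 10 µg/mL anti-CD31, leaving it outnumbered a hundredfold. Nanomolar binding typically lasts minutes to a few hours, so 24 hours at 37°C allows extensive exchange. Rebinding, or two monobodies holding one Fc, could slow this, but I wouldn't count on that against micromolar competitor. In buffer, released antibody can simply rebind. The FBS step matters much less, being short, low in IgG and common to both arms.

As planned, serum-treated particles will probably lose most of their targeting through antibody replacement. That would look like strong masking even with none, and sizing and isotype controls would not reveal it.

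I would use IgG-depleted or immunoglobulin-deficient mouse serum, alongside buffer, buffer with serum-level irrelevant IgG1, and depleted serum with IgG1 restored. Measure retained anti-CD31 on pelleted particles using labelled antibody, since anti-mouse detection cannot distinguish its replacement. To study intact serum, attach the antibody covalently.

Subtract each matching isotype's median fluorescence, then calculate percent masking as 100 × (1 − serum signal/buffer signal) for each batch. Use this only where antibody retention and particle brightness match; otherwise, report it as total loss of targeting.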